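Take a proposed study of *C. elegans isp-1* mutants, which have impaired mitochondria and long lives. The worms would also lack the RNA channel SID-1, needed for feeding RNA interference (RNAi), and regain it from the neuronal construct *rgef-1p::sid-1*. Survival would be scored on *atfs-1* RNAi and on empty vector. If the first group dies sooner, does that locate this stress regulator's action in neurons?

Test the gut before naming neurons. Survival reflects knockdown in every responsive tissue, so it identifies one tissue only if the others stay unresponsive. In *eat-2; sid-1* worms, neuronal *rab-3p::sid-1* also sensitizes the intestine. Your construct could differ, but a similar leak would break the inference.

Feed intestinal *elt-2* RNAi or empty vector from hatching to your strain, its transgene-free parent and an RNAi-competent strain. Only the last should be stunted. If so, try gut-reporter silencing against the parent at your assay ages. Until the gut is excluded, conclude "neurons, intestine or both."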